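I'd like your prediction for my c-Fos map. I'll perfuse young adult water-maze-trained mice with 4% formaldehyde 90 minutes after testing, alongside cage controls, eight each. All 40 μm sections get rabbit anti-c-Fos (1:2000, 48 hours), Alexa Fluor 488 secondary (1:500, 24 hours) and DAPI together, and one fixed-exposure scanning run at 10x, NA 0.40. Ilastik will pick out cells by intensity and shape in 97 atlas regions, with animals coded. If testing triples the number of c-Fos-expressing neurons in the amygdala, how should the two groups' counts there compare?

I first check whether the extra expressing neurons will be visible. Ninety minutes is near the c-Fos protein peak, and those long incubations should penetrate 40 μm sections well. A 10x, NA 0.40 objective resolves roughly a micrometre, ample for nuclei about 8 to 10 μm across. Shared staining and fixed exposure put both groups on the same scale.

My main question is whether segmentation could distort the ratio. Autofluorescence does vary between regions in the green channel, but I am comparing amygdala with amygdala, and perfused young adults should have little blood or lipofuscin to confuse the classifier. If it misses the same fraction in both groups, that cancels: detecting 80% turns 100 and 300 cells into 80 and 240. False positives do compress the ratio, but adding 10 to each of 100 and 300 still gives 2.8. To pull it down to two, false objects would have to be as numerous as the real control cells. That seems unlikely with selection on both shape and intensity, and a manual count of a few coded fields would reveal it.

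I also wonder about neighbouring nuclei merging in the more active group. Amygdala c-Fos labelling is usually scattered, and at roughly a few hundred nuclei per square millimetre, their profiles cover only a few percent of the image. I would expect merging to cost perhaps 5 to 10% of counts, far too little to hide a tripling.

I therefore predict about three times as many counted cells in the tested mice as in the cage controls, for matched amygdala area, perhaps slightly under threefold. That should be clear with eight mice per group. The difference would reflect the whole testing experience, including swimming, handling and arousal as well as memory retrieval.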